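A lipid overlay is meant to reveal which lipids, spotted on a membrane, a protein can bind. Applying blocking protein first can suppress true interactions, possibly by screening the lipids' small head groups from the protein that arrives later.

A nickel column is meant to collect histidine-tagged proteins. Those fused to positively charged peptides can slip through despite being soluble, perhaps because the tag is obscured. The shared pattern is a target that is present but goes unbound.

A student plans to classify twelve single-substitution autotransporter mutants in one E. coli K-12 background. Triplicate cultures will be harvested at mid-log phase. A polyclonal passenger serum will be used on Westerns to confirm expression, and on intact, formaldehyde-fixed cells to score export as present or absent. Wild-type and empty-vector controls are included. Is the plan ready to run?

Notice that "absent" will rest on a failure to bind. Anything that shields a recognition site produces that same result.

| Assay | Probe | Site | Possible cover |
|---|---|---|---|
| Overlay | Test protein | Head group | Blocker |
| Column | Nickel | Tag | Folding or clumping |
| Cell staining | Serum | Passenger epitopes | Mutant conformation |

The plan can therefore mislabel exporters as defective, and neither control would reveal it.

**Key point:** A lone substitution can eliminate polyclonal staining without stopping export or function, apparently by reshaping the passenger. The Western stays normal because it uses denatured protein.

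**Add before running:** Shave dark mutants, unfixed, with proteinase K (20 µg/mL, 10^9 cells/mL, 37°C), long enough to remove wild-type passenger while sparing a protease-sensitive periplasmic control, then blot. Also stain for a triple FLAG tag placed away from the mutations. Score a mutant as exported if either test, and preferably both, shows exposure.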